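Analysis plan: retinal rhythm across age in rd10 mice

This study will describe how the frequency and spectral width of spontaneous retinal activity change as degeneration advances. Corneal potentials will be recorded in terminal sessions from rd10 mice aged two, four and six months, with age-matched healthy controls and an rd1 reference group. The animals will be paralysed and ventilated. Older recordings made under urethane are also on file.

Anaesthetic. All groups will receive ketamine/xylazine, and the urethane files will be excluded from the estimates. In rd1, urethane slows the rhythm to 7-8 Hz and narrows it to about 1 Hz. Ketamine/xylazine gives a peak roughly 5 Hz wide at 10-15 Hz, the frequency expected from isolated retina, even during paralysis and ventilation. A similar distortion in rd10 could masquerade as an age effect. Benzodiazepines, isoflurane and barbiturates will be avoided because they enhance GABA-A signalling.

Preparation. Induction will use intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg). Supplements of 10% of the ketamine dose will begin before an hour has passed, on a schedule established in unparalysed mice. Pancuronium (0.4 mg/kg intraperitoneally) will follow only once surgical anaesthesia and ventilation are secure. Heart rate will be monitored continuously, with further anaesthetic at any sign of arousal.

Recording. Because the rd10 rhythm lies near 5 Hz, close to breathing artefacts at 1-3 Hz, ventilation will be slowed gradually to 60 breaths per minute on pure oxygen while gas exchange is monitored. With the head fixed and whiskers taped back, signals will be acquired in darkness at 0.1-500 Hz and sampled at 2 kHz.

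Estimation. Five-second epochs will be filtered at 1-45 Hz and screened for artefacts, and their spectra averaged per eye. Log power will be fitted as an aperiodic background plus Gaussian peaks. The centre is the Gaussian mean, and the full width at half maximum is 2.355 standard deviations. Each age will be summarised by the median and spread across animals.

Checks. An accepted peak must be absent from healthy controls and independent of breathing and heartbeat. A slow, sharp peak in the rd1 group will prompt a review of the drugs given.

Limits. The anaesthetic evidence comes from few rd1 animals, and its size in rd10 is uncertain. Results will be reported as values under ketamine/xylazine, pending awake recordings.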